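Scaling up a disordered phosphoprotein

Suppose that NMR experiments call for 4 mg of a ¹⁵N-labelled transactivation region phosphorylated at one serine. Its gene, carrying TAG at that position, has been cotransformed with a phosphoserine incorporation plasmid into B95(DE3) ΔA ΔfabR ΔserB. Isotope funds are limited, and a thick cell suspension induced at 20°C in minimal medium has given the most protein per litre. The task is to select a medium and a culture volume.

Milligrams alone are a misleading guide. With no release factor 1 to terminate at TAG, these cells complete the chain even when they insert the wrong residue, and a thick suspension may yield only about 10% phosphoprotein.

Fidelity is restored by sparse, warm growth. Budget for complete labelled medium as the whole culture, and seed it with one hundredth of its volume of non-inducing overnight starter. At OD600 0.6–0.8, induce the unconcentrated cells with 1 mM IPTG, preferably at 37°C.

How well this carries between sites is uncertain, so test 25, 30 and 37°C without isotope first. Separate the purified samples and an unphosphorylated control by Phos-tag electrophoresis. Choose the soluble preparation with the highest f, the shifted band's share of the two bands' combined intensity. Then calculate:

Volume = required phosphoprotein / (purified yield per litre × f × recovery from further separation).

Assuming 10 mg/L, f = 0.8 and 50% recovery, 4 mg requires one litre. Verify the final material by both Phos-tag and mass spectrometry.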